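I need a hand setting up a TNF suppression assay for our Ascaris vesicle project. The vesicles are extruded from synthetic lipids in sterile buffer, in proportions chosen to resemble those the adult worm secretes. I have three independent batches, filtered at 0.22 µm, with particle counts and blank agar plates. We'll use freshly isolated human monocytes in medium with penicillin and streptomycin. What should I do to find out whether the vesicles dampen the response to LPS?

Start by laying out a vesicle dilution series against one fixed LPS dose, with a matching LPS-plus-buffer control for every donor. That paired comparison answers your question, and your present preparation is suitable for it.

Vesicles collected from live gut worms need more care, because the worms can bring mycoplasma that outlasts standard antibiotics, goes unseen on agar and stays with the product. Those cultures need ciprofloxacin during washing and incubation, plus specific testing of daily harvests. Yours are made from synthetic lipids in sterile buffer, so no worm or intestinal material ever enters the process. Ordinary aseptic handling is appropriate, and there is no reason to add ciprofloxacin.

Proceed as follows.

1. Measure endotoxin in each batch, as you would for any reagent going onto monocytes. Include a spiked sample, since lipids can interfere with detection. The concentration in a well is the stock concentration times the volume added, divided by the final well volume.
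2. Seed equal numbers of cells in your usual medium. Use several donors and test all three batches on each.
3. Add the vesicle dilutions according to your particle counts, keeping buffer volume and pretreatment time constant.
4. Stimulate with an LPS dose that gives a clear but submaximal response. Leave some wells untreated and give others vesicles alone. Include buffer that has passed through the extruder and filter.
5. Collect all supernatants at the same time point and measure TNF by ELISA. Check viability too, because cell loss can resemble suppression.
6. Calculate percent suppression as 100 × (1 − TNF with vesicles and LPS ÷ TNF with buffer and LPS). Average replicate wells, then summarise across donors, showing each batch.

If TNF falls while viability holds, repeat with the vesicles washed away before stimulation. That helps distinguish an effect on the cells from lipids simply binding the LPS.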